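A rule drawn around typical examples rejects real but atypical ones. Immunologists commonly count an HIV antibody as active when it halves infection. Some antibodies level off short of that against many strains, so real activity is recorded as resistance and their reach is understated.

Nanopore sequencing software often discards doubtful methylation readings, then drops DNA sites with too few left. Many sites in gene control regions disappear despite ample overall coverage, probably because they are hard to call in nearly every read.

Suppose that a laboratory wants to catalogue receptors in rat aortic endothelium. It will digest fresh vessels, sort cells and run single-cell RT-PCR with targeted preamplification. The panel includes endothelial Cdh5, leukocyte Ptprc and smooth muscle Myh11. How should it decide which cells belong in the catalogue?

A very sensitive test must distinguish a minority from abundant neighbours, and a yes-or-no criterion could misfile that whole minority. Demanding no Myh11 would resemble demanding half-inhibition, except that this bar is a ceiling. Scant mouse data show that aortic endothelial cells can all carry faint Myh11, for reasons unresolved. In rats this is only a suspicion, but it could empty the catalogue.

Plot Myh11 in candidates beside muscle cells from the same vessels. If nearly all candidates are faintly positive, put the threshold in the gap between the populations, which still removes true contaminants. Confirm identity with further genes from both lineages, such as endothelial Gpr116 and muscle Lgr6, after checking their specificity in rat.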